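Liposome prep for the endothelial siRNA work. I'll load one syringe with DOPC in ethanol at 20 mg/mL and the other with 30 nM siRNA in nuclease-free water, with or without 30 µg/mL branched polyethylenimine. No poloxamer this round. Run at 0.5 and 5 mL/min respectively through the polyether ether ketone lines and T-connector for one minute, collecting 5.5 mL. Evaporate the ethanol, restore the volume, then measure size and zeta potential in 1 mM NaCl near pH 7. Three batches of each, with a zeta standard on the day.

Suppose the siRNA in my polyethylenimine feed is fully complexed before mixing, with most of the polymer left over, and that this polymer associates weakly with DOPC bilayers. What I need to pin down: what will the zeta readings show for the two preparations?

Let's put the amounts on the board. We collect 10 mg of DOPC, about 2 µg of siRNA and, in one preparation, 150 µg of polyethylenimine. The siRNA uses little of the polymer, and liposomes should dominate the scattering, so we are mainly reading their surfaces.

Only one preparation contains something cationic that can stick to the tubing, so that loss won't cancel. Could it remove the effect? At roughly 1 mg per square metre, a few tens of square centimetres would take a few micrograms. We would need to lose most of the 150 µg, so we can dismiss that.

Next, is weak association enough? DOPC is zwitterionic, and in 1 mM salt little charge is needed to move its potential. As a rough estimate, a few percent of the polymer's charge on the outer surfaces would give 10–20 mV. Dilution for measurement can release some weakly bound polymer, however, and the zeta standard won't reveal that. We should use the same modest dilution for both and check the final pH, since the polymer is a base.

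We should therefore expect the preparation without polymer to be near neutral or slightly negative, roughly 0 to −10 mV, and the polyethylenimine preparation to be modestly positive, roughly +5 to +20 mV, with the direction more certain than the size. That shift would reflect surplus polymer on the liposomes, so it would not tell us how much siRNA is encapsulated.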